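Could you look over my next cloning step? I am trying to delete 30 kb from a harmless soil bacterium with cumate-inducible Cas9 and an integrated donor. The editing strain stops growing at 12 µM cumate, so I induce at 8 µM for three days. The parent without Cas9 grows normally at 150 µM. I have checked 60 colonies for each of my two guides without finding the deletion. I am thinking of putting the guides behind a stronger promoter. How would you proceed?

Hold off on cloning and change the Cas9 induction first. Your 12 µM limit applies to cells making Cas9 continuously. They can often withstand several times that for one doubling, and the extra Cas9 may be what your guides need.

Start from a culture grown with selection but no cumate. Wash it and divide it into fresh medium at 30, 60 and 100 µM. These doses bracket five times your arresting level and are all tolerated by the parent. Leave out the donor's antibiotic if repair removes its marker. After one generation, plate on cumate-free medium. Include uninduced and 8 µM controls, since the benefit has not been widely tested.

Screen more deeply, too. An empty screen of 60 only puts the frequency below about 3/60, or 5%, whereas 300 colonies would give you a 95% chance at 1%. Patch for marker loss, then amplify from beyond the homology arms and sequence.

Keep the dose with the highest confirmed frequency that leaves enough survivors. If nothing works, consider new guides or a repair problem.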